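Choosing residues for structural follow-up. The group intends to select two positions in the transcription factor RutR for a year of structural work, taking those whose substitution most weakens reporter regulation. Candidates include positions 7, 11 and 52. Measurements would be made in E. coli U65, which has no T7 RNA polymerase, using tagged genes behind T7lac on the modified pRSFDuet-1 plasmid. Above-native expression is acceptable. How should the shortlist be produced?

1. Postpone subcloning, because this plasmid gives IPTG-adjustable, above-native RutR in U65.

2. Immunoblot every construct beside empty vector at 0, 3, 10, 100 and 1000 µM IPTG, harvesting at OD600 0.6 and normalizing to total protein. Substitutions at 7 and 11 lower abundance in this system, which could send you after the wrong residues.

3. Assay at doses giving similar bands, with empty vector at each dose to expose IPTG effects.

4. Shortlist only positions whose defects persist when protein amounts match wild type.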